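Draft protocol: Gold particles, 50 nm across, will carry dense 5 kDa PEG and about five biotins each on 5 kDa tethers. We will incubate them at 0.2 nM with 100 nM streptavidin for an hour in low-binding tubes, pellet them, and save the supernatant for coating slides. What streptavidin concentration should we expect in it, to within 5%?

Comments: These sites sit level with a dense coating, and obstructed sites take up less than their number suggests. Equal-length PEG probably buries biotin, slowing association to around 10²–10³ M⁻¹s⁻¹. Anyone needing loaded particles would want a shorter background and a capture assay.

Your question, however, concerns the leftover protein. There is only 1 nM biotin, which can remove at most 1 nM streptavidin. Whether every site fills or none does, 99–100 nM remains, well within your tolerance.

1. Incubate and pellet as drafted.
2. Collect the supernatant without pooling it with any washes.
3. Label it as approximately 100 nM and use it for the slides.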